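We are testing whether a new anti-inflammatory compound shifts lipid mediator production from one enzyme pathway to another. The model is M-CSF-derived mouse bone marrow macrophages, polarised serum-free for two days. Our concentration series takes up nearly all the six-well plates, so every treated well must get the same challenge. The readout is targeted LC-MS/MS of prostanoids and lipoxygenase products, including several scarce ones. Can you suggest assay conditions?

Challenge the cells with ready-made, sterile-filtered Staphylococcus aureus-conditioned medium. To see a shift, you need measurable signals across the COX and 5-, 12- and 15-LOX pathways. Calcium ionophore A23187, although conventional at 2.5 µM for 15 minutes, can give much smaller signals in this model, and you cannot measure inhibition of an undetectable product.

Pretreat with your compound in 1.5 mL PBS containing 1 mM calcium chloride. Then add 15 µL conditioned medium (1% v/v) for 3 hours at 37 °C. Include solvent-only challenged wells, 1% uninoculated broth controls and a cell-free blank. Quench supernatants in 3 mL ice-cold methanol with deuterated standards, and chill at −20 °C for over 2 hours before spinning, acidifying and extracting on C18. Keep the reagent batch and donor sex constant.

Support for this choice is thin and varies by lab. Before committing the compound, check that protein-normalised products exceed the broth controls and that viability holds, retuning dose and duration if necessary. This advice does not extend to platelet-activating factor.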